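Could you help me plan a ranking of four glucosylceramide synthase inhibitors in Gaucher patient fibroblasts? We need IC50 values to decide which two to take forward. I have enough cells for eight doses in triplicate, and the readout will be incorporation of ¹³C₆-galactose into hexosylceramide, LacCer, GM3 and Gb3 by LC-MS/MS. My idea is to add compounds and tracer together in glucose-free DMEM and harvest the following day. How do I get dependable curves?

Run the whole dose series in ordinary growth medium with 25 mM glucose and 2.5 mM tracer, with no starvation step. Your curves need a strong vehicle signal, or partly inhibited wells will sink below quantification. Despite reducing tracer dilution, glucose-free and low-glucose media are both said to label far worse, possibly because fibroblasts need glucose to sustain lipid production.

That effect is poorly documented. If you still favor restriction, first label vehicle wells for 24 hours at 0, 5 and 25 mM glucose, keeping tracer unchanged. Judge protein-normalized labeled amount alongside percent labeling.

Acquire M+6 for hexosylceramide, M+6 and M+12 for LacCer and GM3, and M+6, M+12 and M+18 for Gb3. Cells convert labeled UDP-galactose to UDP-glucose, so M+6 alone would understate labeled LacCer and GM3 roughly threefold or more.

Choose one harvest time between 7 and 38 hours while vehicle signal is still climbing. Extract 30–50 µg of protein with internal standards, total the labeled LacCer, GM3 and Gb3, and fit percent of vehicle against log dose. Rank the compounds by these IC50 values, which describe incorporation rather than absolute flux.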